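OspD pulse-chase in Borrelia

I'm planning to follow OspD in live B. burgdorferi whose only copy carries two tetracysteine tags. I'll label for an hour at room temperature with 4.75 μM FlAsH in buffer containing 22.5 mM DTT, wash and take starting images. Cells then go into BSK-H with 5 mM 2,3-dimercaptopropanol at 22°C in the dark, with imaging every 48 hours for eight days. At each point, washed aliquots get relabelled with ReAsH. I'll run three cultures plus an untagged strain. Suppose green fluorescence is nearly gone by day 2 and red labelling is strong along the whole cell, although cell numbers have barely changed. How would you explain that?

Consider what a labelled OspD molecule experiences. During the pulse, DTT keeps its cysteines reduced and competes relatively weakly for arsenic, so FlAsH binds. It then spends 48 hours on the cell surface bathed in 5 mM dimercaptopropanol, a much stronger arsenic chelator. Roughly a few hundred micromolar is used to wash away background, while millimolar concentrations can strip tetracysteine tags themselves. With no free FlAsH to replace what leaves, both tags lose their dye. When you wash and add ReAsH, the same old protein offers empty sites along the whole cell.

Could the cell really have replaced its OspD? At 22°C it grows slowly, and your counts exclude appreciable dilution. It would have to shed or degrade nearly all of this lipoprotein and remake it within two days, which is much less likely than stripping. Photobleaching is also a poor explanation, since the cultures stay dark and you image separate aliquots. Your untagged strain reports nonspecific staining, so it cannot reveal dye loss from genuine tags.

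I would read this as chemical removal of FlAsH followed by ReAsH labelling of existing OspD, which tells you nothing reliable about turnover or where new protein is inserted. Omit dimercaptopropanol from the chase, limiting it to a brief, dilute wash, and check that immediate ReAsH labelling gives little signal. To confirm the cause, incubate labelled, translation-blocked cells with and without 5 mM dimercaptopropanol. Green should give way to red labelling mainly where the chelator is present.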